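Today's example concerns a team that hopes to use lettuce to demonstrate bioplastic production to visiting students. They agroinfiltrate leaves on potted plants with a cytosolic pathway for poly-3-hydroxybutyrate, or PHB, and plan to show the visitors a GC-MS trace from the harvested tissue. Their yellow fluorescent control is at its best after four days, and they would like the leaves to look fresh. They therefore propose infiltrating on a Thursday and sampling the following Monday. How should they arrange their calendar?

A polymer measurement reflects everything that has accumulated since synthesis began, while a fluorescent signal reflects the protein present today. The two need not peak together. In Nicotiana benthamiana, cytosolic PHB forms so slowly that you may detect none at three to five days, just when the reporter looks best. That Monday sample could be blank even with a functioning pathway.

So have the team allow thirteen days before sampling. They should infiltrate the pathway with P19, mark the patches and set up controls without the pathway. On day 5, they should treat the same patches again, controls included, with matching mixtures from fresh cultures. On day 13, they should note any injury, weigh and freeze the tissue, and measure PHB against pure polymer. The signal must clear both the controls and the quantification limit.

Remember that we are borrowing this timing from another species, and we do not know how much the second infiltration adds to simply waiting. They should rehearse in lettuce with both, sample several dates, and shorten the schedule only if polymer is measurable earlier.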